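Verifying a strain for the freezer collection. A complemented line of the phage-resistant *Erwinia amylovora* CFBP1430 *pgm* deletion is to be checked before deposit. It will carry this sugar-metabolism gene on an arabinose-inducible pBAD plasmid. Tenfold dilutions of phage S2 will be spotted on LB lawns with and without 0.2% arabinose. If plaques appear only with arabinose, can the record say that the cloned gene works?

Include the mutant carrying empty pBAD before signing off. In this mutant on LB, 0.2% arabinose restores S2 infection without *pgm*, by an unknown mechanism, so even a dead construct would pass.

1. Plate both strains with and without arabinose, using one stock, dose and medium, so that only the gene distinguishes them.
2. Count plaques on both induced lawns, because only a titer above the empty vector's belongs to *pgm*.
3. If the titers match, the test is uninformative. Hold the deposit and first try the gene's native promoter or a non-sugar inducer.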